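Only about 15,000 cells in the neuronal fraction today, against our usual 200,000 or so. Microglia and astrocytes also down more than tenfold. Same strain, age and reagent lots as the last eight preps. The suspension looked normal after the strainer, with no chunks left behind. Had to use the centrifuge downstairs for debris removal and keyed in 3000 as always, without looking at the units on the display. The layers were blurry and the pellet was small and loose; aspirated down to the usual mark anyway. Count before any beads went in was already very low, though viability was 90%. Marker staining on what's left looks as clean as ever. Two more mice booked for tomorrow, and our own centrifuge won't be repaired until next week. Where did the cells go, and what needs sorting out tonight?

Most likely I spun at 3000 rpm instead of 3000 × g and aspirated the cells with the debris. That would be only about 1000 to 1800 × g on a typical benchtop rotor, which fits the blurry layers, loose pellet and loss of every cell type before the beads. A warm spin, different braking or a fixed-angle rotor are the runners-up.

Tonight I need to check the units and last run on the downstairs display, then set 3000 × g for 10 minutes at 4°C with swinging buckets. If it only takes rpm, I'll use g = 0.00001118 × radius in cm × rpm squared, giving about 4200 rpm at 15 cm, provided the rotor is rated for it. The wash spins need checking too. I'll tape the settings to the lid and arrange to prechill it.

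Tomorrow I'll run one mouse first and keep everything I aspirate on ice until I've counted. If the layers blur, I'll respin before removing anything, with a gentler brake. If the count is low, I can dilute the saved liquid in cold buffer and spin at 1000 × g for 10 minutes to recover cells. The second mouse waits until the yield is back, or until I find a suitable centrifuge.

Today's samples get flagged, since clean staining doesn't rule out selective loss.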